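An ability that depends on its surroundings can vanish from a test that simplifies them.

Some T cells from the mouse intestine make almost no IFN-γ, an immune messenger, when given a standard stimulus. Three hours of prior exposure to the signal IL-23 reveals that they can. It works better than the customary inducer, possibly because these cells keep their IL-23 receptor.

Blood vessel cells form few connections in dense gel alone. Put a brain organoid inside, and the degrading gel delivers them to a tissue surface where they build networks. In both cases, the tidier assay underrates the cells.

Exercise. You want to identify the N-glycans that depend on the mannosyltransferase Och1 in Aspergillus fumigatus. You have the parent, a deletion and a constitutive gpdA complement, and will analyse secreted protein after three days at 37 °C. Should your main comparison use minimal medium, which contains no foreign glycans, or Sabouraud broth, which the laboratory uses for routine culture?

Solution. The first option gains cleanliness by leaving things out, and may leave out a cue as well. Minimal medium corresponds to the unprimed well or the empty gel. If the parent makes no product there, it will match the mutant and Och1's natural contribution will be missed.

Analogy cannot identify the right medium, but for this fungus the answer is known, at least in one strain background. Och1-dependent glycans are detectable in Sabouraud and not in minimal medium, probably owing to a difference in expression. Unlike IL-23, the cue is unidentified, so you must use the whole broth.

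Prepare one batch with 40 g glucose, 5 g pancreatic casein digest and 5 g peptone per litre, at pH 5.6. Grow all three strains in it, with minimal cultures alongside, where the complement should show that the enzyme can work. Process uninoculated broth, and accept parental peaks that are missing from blank and mutant and return in the complement.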